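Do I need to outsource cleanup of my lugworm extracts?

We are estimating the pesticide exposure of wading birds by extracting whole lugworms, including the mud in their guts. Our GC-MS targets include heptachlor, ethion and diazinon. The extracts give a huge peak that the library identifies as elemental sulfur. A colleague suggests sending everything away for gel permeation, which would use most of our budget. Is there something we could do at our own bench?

Granular copper is worth testing before you pay. Your colleague may be remembering that copper degrades your three targets and malathion, but those heavy losses belong to fine powder. Properly prepared coarse granules should return roughly 85–90% from solvent, even with overnight contact in the cold. Overall, they are also no harsher than tetrabutylammonium sulfite, the other common bench option.

Particle size is the thing to get right, so order high-purity 10–40 mesh material. Activate it using concentrated hydrochloric acid, and follow with ultrapure water, then methanol, then dichloromethane, using three rinses of each. Spoon it into the extract, about half a teaspoon per addition, until new pieces stop darkening. Refrigerate until morning, adding more if those have darkened too.

The supporting evidence is limited to clean solvent, so validate with worm extract, keeping any lipid removal you need. Spike triplicate portions, add internal standard after treatment, subtract native residues, and express the normalized response as a percentage of that from an untreated spike. Run a treated blank, and make sure the sulfur peak at m/z 64 and 256 is gone.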